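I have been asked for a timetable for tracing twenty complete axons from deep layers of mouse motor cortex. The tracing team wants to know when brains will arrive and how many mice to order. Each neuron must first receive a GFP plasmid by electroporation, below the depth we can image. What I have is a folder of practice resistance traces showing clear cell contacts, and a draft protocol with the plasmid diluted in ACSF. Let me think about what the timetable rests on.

Most people would multiply up the contact rate and order mice. But ACSF can give excellent contacts and label nothing, leaving no axons to trace. I will put the plasmid in potassium gluconate internal solution, stop advancing at an 8–10% resistance rise, and confirm silent cells by evoking spikes before pulsing. Provisionally, I expect one labelled neuron per six penetrations, before losses to incomplete fills. The evidence on solutions comes from one laboratory, so I will count labelled cells in two or three pilot brains before promising dates.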